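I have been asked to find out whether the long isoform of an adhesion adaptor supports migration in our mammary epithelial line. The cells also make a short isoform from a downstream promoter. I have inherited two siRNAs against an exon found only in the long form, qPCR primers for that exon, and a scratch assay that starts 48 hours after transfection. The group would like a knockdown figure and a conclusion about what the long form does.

A quick figure would credit any migration defect to loss of the long form while assuming that the short form stayed at 100%. An siRNA that matches one isoform often reproducibly raises or lowers another, even across separate promoters. The direction depends on the siRNA, and the change is usually smaller than the target's. I should expect a skewed ratio, which my single primer pair cannot reveal.

My first purchase is therefore primers for the short form and a shared region, so that I can measure both isoforms for every siRNA. I also want two more long-form siRNAs, since potency varies and two can agree on a phenotype that others fail to reproduce. I will transfect all four separately, alongside a non-targeting control, an independent control transfection to gauge noise, a pool against both isoforms, and short-form siRNAs.

Using 2^(−ΔΔCt) against the control, I will report the long-form level T, the short-form level S, and T/S. The shared region should read about fT + (1 − f)S, where f is the long form's baseline fraction of transcripts. I will run three independent transfections and believe any shift in S that recurs and exceeds control variation.

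Movement in S will not disqualify an siRNA, provided the long form falls both absolutely and relative to the short form. If they fall about equally, I have a whole-gene knockdown.

Then I will compare migration with T, S and T/S. My best case is a defect that persists whichever way S moves and differs from short-form knockdown. Anything less leaves the short form or off-target effects in play. A negative result with the pool would not settle things, because removing both can hide an isoform-specific phenotype.

The evidence for these shifts covers few genes and gives no dependable range, so I will start with a pilot.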